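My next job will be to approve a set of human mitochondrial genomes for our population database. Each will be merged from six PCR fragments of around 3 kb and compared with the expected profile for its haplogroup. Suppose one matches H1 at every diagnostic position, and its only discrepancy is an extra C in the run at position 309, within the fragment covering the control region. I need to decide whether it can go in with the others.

One fragment with something unexpected makes me think about whether all six came from the same person. That concern applies when a fragment carries another lineage's markers or lacks those of its own supposed lineage. Such a fragment can even be the only correct one, which is why I would retest both it and an informative part of the majority from stock, and redo the genome if the majority failed.

Here, though, the only difference is the length of the C run at 309. That run changes so readily that it varies within haplogroups and often within one person. It gives no evidence of a second lineage. In scoring conflicts between lineages, unstable control-region repeat lengths count for zero, so this genome scores zero. Whether the extra C reflects the donor's molecules or polymerase slippage, the haplogroup stays the same.

I will handle it in the normal way.

1. I will look at the reads on both strands around the run, because mixed lengths can blur the bases that follow it.
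2. I will make sure the flanking positions are clearly covered, using the read from the opposite direction where needed.
3. I will align the insertion according to our database convention, so that the same length variant is not entered under different names.
4. I will record the predominant length, and note length heteroplasmy if the reads support it and our reporting rules require it.
5. I will leave this position out of haplogroup assignment and out of any count of lineage conflicts.
6. I will complete the usual coverage and quality checks that every genome in the set receives.

Nothing here calls for new PCRs or a search for exchanged samples. I will approve the genome as H1, with the length variant annotated, and submit it with the rest.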